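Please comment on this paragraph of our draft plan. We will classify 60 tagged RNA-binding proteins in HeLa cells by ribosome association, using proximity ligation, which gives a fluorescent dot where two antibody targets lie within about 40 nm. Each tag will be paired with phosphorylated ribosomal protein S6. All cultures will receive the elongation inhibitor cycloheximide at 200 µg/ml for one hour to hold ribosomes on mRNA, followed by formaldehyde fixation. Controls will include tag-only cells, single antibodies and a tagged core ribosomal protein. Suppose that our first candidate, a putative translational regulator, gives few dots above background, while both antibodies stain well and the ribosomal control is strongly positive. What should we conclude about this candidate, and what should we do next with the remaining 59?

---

It is tempting to call this protein unassociated, so let's ask what else could give few dots. Failed antibodies or ligation chemistry seem unlikely, given the staining and the strong ribosomal control. Wholesale loss of the candidate during the hour without synthesis also conflicts with its good staining. Nor would I blame scarce phospho-S6, since it stains well and cycloheximide is known to tend to raise it. An unfavourably placed tag remains possible, though a reach of 40 nm is generous for a ribosome about 30 nm across.

What bothers me more is the hour itself. Ribosomes normally add about five amino acids per second, finishing a typical protein in one or two minutes, and initiation recurs on a scale of tens of seconds. Cycloheximide stops elongation, but it does not freeze everything else. Initiation can continue until start regions are blocked or free subunits run short, terminating ribosomes can leave, and bound factors can still dissociate.

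Suppose our regulator visits during initiation or termination and stays for ten seconds, or even a minute. It would have had at least sixty residence times in which to leave, while the drug choked off the supply of complexes it normally binds. We could then have plenty of protein and plenty of ribosomes, with little contact between them. The core protein control cannot expose this, because it is built into the ribosome whatever its state. Conversely, proteins that recognise stalled ribosomes could accumulate and look like normal partners.

I cannot tell whether that happened here, but I am fairly confident the treatment could distort the classification in both directions. Formaldehyde acts over minutes, so it should give a much closer picture of normal translation without the pretreatment.

For now, we can say only that this candidate shows little proximity to phospho-S6 after prolonged arrest. Hold the other 59 while we repeat it and the existing controls, comparing direct fixation with the one-hour treatment. Provided the ribosomal control stays strong, screen them all by direct fixation without cycloheximide, whether or not this particular candidate recovers.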